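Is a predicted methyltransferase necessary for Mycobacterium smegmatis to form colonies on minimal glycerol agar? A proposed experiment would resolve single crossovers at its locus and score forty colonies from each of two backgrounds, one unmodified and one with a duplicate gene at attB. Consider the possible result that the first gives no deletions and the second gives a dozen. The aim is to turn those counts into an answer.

Try replacing the duplicate with an empty vector before answering, and use a gene-carrying vector as the reference.

To see why, write the expected direct deletion count as N × p × v, where N is the number screened, p reflects how readily the procedure delivers deletions, and v reflects the null's ability to form colonies. Observing zero cannot separate small p, bad luck and zero v. The dozen say nothing about v, because they retain the gene. For M. smegmatis pdtaS, cells deleted in such a background do survive losing the duplicate.

Isolating v requires a comparison in which procedural efficiency cancels. Take a clone whose sole intact copy is at attB and transform equal masses of the two differently loaded attB vectors, both bearing a new marker. Select that marker only, allow for slow growth, require loss of the resident marker, and confirm nulls by PCR and Southern blot.

If the reference gives E verified swaps per microgram, the empty vector gives roughly E × v, so their ratio estimates v. When neither yields swaps, troubleshoot. When nulls are very rare, sequence for suppressors. With a productive reference, take zero as support for essentiality, and take a ratio near one to mean the methyltransferase is dispensable on this agar.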